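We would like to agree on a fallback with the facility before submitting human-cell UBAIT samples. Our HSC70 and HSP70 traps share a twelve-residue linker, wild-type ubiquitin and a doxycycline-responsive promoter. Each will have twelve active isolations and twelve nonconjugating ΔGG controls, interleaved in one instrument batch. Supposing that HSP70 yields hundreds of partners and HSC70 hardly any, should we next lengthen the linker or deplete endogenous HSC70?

Poor instrument sensitivity would be an unlikely culprit, given a rich HSP70 list from the same batch.

Both proposals assume a failure to capture, but your readout also requires captured material to persist in living cells, attached to a potential degradation signal. Anything made and promptly destroyed looks just like something never made.

For HSC70, which assists in protein disposal, the fused ubiquitin probably acquires lysine 48 chains and takes the conjugates to the proteasome. You could lose months on geometry and competition while every new version kept that lysine.

Change that residue first. Wild-type ubiquitin can leave HSC70 with next to no hits while HSP70 works well, and K48R is the known fix, although the mechanism is inferred. Ideally, make the change before submitting anything. Put K48R in both baits and both ΔGG controls, so that a ubiquitin difference can't pass for specificity. Look for a conjugate ladder confined to the active constructs, then run the same twelve-plus-twelve design, in which we would expect HOP, HIP and HSP90 among the HSC70 hits.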